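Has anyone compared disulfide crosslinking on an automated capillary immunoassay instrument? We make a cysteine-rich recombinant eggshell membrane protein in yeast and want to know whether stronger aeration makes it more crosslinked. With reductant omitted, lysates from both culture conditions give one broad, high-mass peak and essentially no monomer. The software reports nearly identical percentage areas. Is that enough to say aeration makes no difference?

No. Like a gel, your capillary separates by size, and a subunit lands in the oligomer peak whether one disulfide holds it or many. Complete reduction would erase the distinction too. Try the range between, where sparsely linked subunits should detach first.

Block thiols with N-ethylmaleimide during lysis. If you still see only oligomer, split both lysates across increasing reductant concentrations, holding protein concentration, heating and waiting time constant. An untested starting range for gels is 0, 1, 4, 10 and 30% β-mercaptoethanol. Check what your instrument tolerates, and use a gel for doses beyond that. Do not assume the kit's reducing condition is complete for this protein.

Run both conditions together and calculate oligomer/(monomer + dimer + oligomer) from peak areas, checking that large species actually enter the capillary. Monomer should grow with dose, and any gap should keep its direction. Pick a dose giving both peaks in your reference culture and repeat with fresh cultures, as the approach has little validation. You will be measuring resistance to reduction, which reflects crosslinking only indirectly.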